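How would you know that a purified protein was pure? Take an antibody fragment from bovine plasma. It leaves a sizing column in one tidy peak, yet bovine light chains of nearly the same size travel inside it. You need a high-resolution gel to see them. A separation tells you only that its products share the property it sorts by.

Now consider a replication experiment.

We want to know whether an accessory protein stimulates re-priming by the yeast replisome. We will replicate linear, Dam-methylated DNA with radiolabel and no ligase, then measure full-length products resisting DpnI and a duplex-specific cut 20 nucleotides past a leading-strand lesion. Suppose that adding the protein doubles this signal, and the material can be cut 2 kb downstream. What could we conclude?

Notice that one sorting step is defining the product. Whenever two species sort together, a change in either gets attributed to the one we expected. Our band is the tidy peak, and its hidden passengers are lagging-strand daughters, some of which resist that nearby cut. We don't know why. The signal overstates re-priming, and the protein might simply have increased the contaminant. Cleavage downstream settles nothing, since both daughters are duplex there.

So stagger three sites from about 20 to 85 nucleotides. That span removes nearly all lagging-strand daughters, while re-priming gaps can reach beyond it. With and without the protein, digest with one, two and three enzymes, and denature the survivors in a second gel dimension. Find the shortest window that clears Okazaki fragments in both conditions while keeping stalled and restart strands. Then compare the restart strands, treating each amount as a lower bound.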